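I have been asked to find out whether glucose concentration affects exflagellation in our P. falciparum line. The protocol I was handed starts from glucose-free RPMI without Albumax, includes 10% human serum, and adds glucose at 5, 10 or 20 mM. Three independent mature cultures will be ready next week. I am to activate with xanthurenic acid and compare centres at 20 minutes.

Does the serum matter here? At 10% it carries about 0.5 mM glucose, enough to hide a requirement in an arm meant to have none. In that situation I would reduce it to 0.1%, since removing it altogether makes exflagellation unreliable. But my lowest arm receives 5 mM, already far above saturation at about 0.3 mM. Nothing here is meant to lack glucose, and serum adds the same small amount everywhere. I will keep the usual 10%, use one pool for all arms and compare counts within each culture as written.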